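Injecting frog eggs with RNA for two potassium channel subunits is meant to reveal whether they share channels. Yet equal doses of human β2 and mouse β3a give currents resembling β2 alone, although β3a works well by itself. Why β2 prevails is unknown.

Software that grades assembled transcripts counts the sequencing reads supporting each one. An accurate sequence can get the bottom score because a longer sequence containing it takes its reads. Both cases follow one pattern: a good solo performer fades when a rival uses the same resource.

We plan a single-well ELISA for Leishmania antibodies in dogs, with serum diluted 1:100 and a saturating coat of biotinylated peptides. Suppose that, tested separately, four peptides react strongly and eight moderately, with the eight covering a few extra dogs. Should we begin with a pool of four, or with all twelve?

The coating capacity is fixed, so each newcomer reduces the others' share, and marginal contributions are likely to disappear first.

| Case | Shared resource | What fades |
|---|---|---|
| Eggs | Channels | β3a's effect |
| Transcripts | Reads | The shorter sequence's score |
| ELISA | Well surface | Modest antibody responses |

Twelve peptides could therefore miss the extra dogs and lose others too.

Begin with the four. In human serology, a pool typically reads below a serum's best peptide even with antigen in excess, probably because antibodies seldom find identical neighbours for both arms and wash off. Strong peptides tolerate this, while moderate ones can lose substantial sensitivity. Results for small pools differ between labs, so in dogs it is a suspicion to test.

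Coat each strong peptide at a quarter of the total. Run the pool and separate wells on the same sera, including weak reactors, and set the pool's own cutoff from negative dogs. Admit a moderate peptide only if it gains more positives than it loses at matched specificity.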